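A microbiologist would naturally assume that diluting yeast in buffered saline changes only its concentration. Yet Candida albicans mutants lacking trehalose, a protective sugar, die during this step, probably from osmotic shock, so colony counts understate their numbers. Handling every strain identically is no defence, because strains need not react identically. The same danger attends any comparison made after cells are moved into a convenient buffer.

Exercise.

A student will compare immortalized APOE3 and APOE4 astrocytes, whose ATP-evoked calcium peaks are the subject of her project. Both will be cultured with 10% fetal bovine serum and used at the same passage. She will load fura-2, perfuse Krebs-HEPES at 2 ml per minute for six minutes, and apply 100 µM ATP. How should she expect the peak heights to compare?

Solution. The six-minute perfusion is her dilution step: it replaces the cells' accustomed surroundings, and one genotype may be more sensitive than the other. The yeast gives grounds for suspicion, but the outcome has to be learned from the astrocytes themselves. Serum removal boosts calcium entry and release from stores in APOE3 cells within 2-5 minutes, while APOE4 peaks hardly change. Loss of lipoproteins is the probable trigger. She should expect similar peaks, and might wrongly conclude that genotype is irrelevant.

With serum present, APOE4 peaks are about 2.5 times higher, although this rests on one pair of lines. She should add 10% serum to the Krebs-HEPES for washing, 20-30 minutes of recovery, perfusion and ATP delivery. Separate coverslips should have five minutes without serum, and others a further five minutes back in it, which should restore the difference.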